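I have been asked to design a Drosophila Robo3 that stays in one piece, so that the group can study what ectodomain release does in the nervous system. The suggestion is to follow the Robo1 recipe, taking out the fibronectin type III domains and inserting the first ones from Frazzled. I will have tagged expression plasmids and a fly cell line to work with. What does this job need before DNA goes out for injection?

It needs another starting design. In cultured cells, Robo3 with the Frazzled domains yields its usual fragments and no longer detectably binds RPTP69d. That phosphatase increases the surface share of normal Robo3, while the chimera's share stays put. I could end up blaming shedding for a phenotype that has nothing to do with it.

If, as seems likely, the missing interaction accounts for the missing surface response, preserving binding is my main design constraint. And if the cut lies outside the exchanged domains, I may be able to leave them alone entirely.

Whatever I build gets this treatment:

1. I transfect four conditions: wild type, wild type plus RPTP69d, candidate, and candidate plus RPTP69d. The Frazzled chimera can run alongside as a non-binder.
2. I blot both lysate and medium, looking for less released ectodomain relative to the receptor expressed. The medium matters most, since lysates would mislead me if their fragments form inside cells or during extraction.
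3. I immunoprecipitate Robo3 and probe for RPTP69d.
4. I biotinylate intact cells, capture the labelled proteins and divide captured Robo3 by input Robo3. That ratio should climb with RPTP69d, as it does for wild type.

To get a candidate, or to replace one that fails, my first attempt will be to find the cut. I can size the fragments against a set of Robo3 truncations or have the new terminus identified by mass spectrometry. Then I will make short deletions or substitutions around it and repeat all four steps. Should those disappoint, a swap with shifted boundaries is worth a go.

I will send DNA for injection only when release is down and both binding and the surface response survive, and I will examine cleavage again in neural tissue. If nothing qualifies, I will not put any mutant's phenotype down to shedding alone.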